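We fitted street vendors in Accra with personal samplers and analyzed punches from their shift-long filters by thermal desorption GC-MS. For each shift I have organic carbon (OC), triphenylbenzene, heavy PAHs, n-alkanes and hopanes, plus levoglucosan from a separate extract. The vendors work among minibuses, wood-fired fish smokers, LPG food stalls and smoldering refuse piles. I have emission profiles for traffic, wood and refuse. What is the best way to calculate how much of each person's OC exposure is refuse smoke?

Add a profile for the LPG stalls before you solve the chemical mass balance. Natural gas will serve if you cannot find one.

Personal filters obey the same arithmetic as fixed monitors. Each marker concentration is fitted as C_i = Σ_j F_ij S_j, with F the marker-to-OC ratio and S the source's OC. Gas exhaust can carry so much PAH per unit of OC that refuse needs far more carbon to account for the same PAHs. Omitting a source worth a percent or two can therefore raise refuse exposure by a third or more. Triphenylbenzene does not lock that estimate, since the shared PAHs and alkanes pull on it too.

Calculate the gas share of every marker, F_ij S_j/C_i, then refit each shift with gas alone deleted. Look for rising refuse OC and overpredicted triphenylbenzene. Fit statistics may hardly respond, and unexplained OC may even fall, so neither justifies the deletion. Report exposures with gas included. The size of the shift is not established for personal sampling, so quote your own paired runs.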